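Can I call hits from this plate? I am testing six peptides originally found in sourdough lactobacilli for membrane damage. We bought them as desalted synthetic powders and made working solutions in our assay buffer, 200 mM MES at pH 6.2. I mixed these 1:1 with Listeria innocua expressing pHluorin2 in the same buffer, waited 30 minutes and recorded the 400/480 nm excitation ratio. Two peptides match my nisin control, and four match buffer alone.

Best answer: Yes. This ratio becomes unreliable when acidic, lactate-rich culture supernatant dims the sensor and erases its two excitation peaks. Such samples need neutralizing and a 440 nm reading to confirm the trough between the peaks. Your peptides are in assay buffer and bring no fermentation acid with them, so the usual analysis applies.

Calculate percent intact as 100 × (R − Rnisin)/(Rbuffer − Rnisin), where R is your ratio, and call hits at 50% or less. Two peptides permeabilize the cells, and four show no damage to this strain at this dose.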